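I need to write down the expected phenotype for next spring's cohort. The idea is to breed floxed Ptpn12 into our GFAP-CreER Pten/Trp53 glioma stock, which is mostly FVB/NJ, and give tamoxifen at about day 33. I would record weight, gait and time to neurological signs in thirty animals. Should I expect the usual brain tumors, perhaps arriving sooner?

Thinking it through, I can't extrapolate from the two-gene stock. One GFAP-CreER line on this background also recombines in rare skin endothelial cells. Losing Pten and Trp53 gives no vascular skin lesions, but losing Ptpn12 too is sufficient for angiosarcoma. If ours is that line, induction at this age should give angiosarcoma in nearly all my mice, mostly in the skin and occasionally in the mediastinum.

So I need to confirm the line's identity and see what it reaches in our colony. I'll dose Rosa-tdTomato reporters at day 33, with uninduced and Cre-negative animals alongside, and take skin as well as brain. I'll cut 12 µm frozen sections and use anti-CD31 at 1:100 with tyramide amplification. Browsing red cells would mostly show me the expected lineages, so I'll find vessels first and examine their lining in confocal stacks, across several sites and mice.

Even a handful of labeled endothelial cells would be a possible tumor source. The reporter work goes ahead of the cohort, and I'm adding dark skin lesions and internal tumors to the scoring sheets.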